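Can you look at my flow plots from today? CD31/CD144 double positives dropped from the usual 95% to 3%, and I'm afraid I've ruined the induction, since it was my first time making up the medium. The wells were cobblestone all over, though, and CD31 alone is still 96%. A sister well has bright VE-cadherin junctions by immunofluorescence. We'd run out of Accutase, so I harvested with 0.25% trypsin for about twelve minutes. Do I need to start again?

No, don't start again. I can't see the plots, but from your numbers the induction worked and the trypsin almost certainly removed the CD144 epitope. VE-cadherin's extracellular domain is very sensitive to trypsin, especially with EDTA present, while CD31 holds up much better. Cobblestone wells, 96% CD31 and bright junctions in the sister well all say you made the medium properly.

To confirm it, harvest another well gently. Rinse with calcium-free PBS and use Accutase when it arrives, or TrypLE, for about three to five minutes at 37°C, diluting as soon as the cells lift. If you have neither, use 2 to 5 mM EDTA in PBS for 10 to 15 minutes, pipette gently and strain out the clumps. Stain for 20 to 30 minutes on ice with your usual antibodies and a viability dye. If you have a spare well, repeat the trypsin harvest alongside it for a direct comparison.

If there are no wells left but you still have live harvested cells, replate them in endothelial medium. They should restore surface VE-cadherin within a day or two, and you can then harvest gently and restain.

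Should CD144 stay low after that, look at the flow staining itself, such as an omitted or degraded antibody, the wrong detector or a compensation error. Putting the antibody on compensation beads checks the fluorophore and channel, and staining gently harvested HUVECs or a previous good batch checks that it still binds. In today's file, the whole CD31-positive population sliding down the CD144 axis would fit either trypsin or a staining problem, so there is no point moving the gate to rescue it.

Carry on with the cells as planned, allowing about two days of recovery and a confluent monolayer before any barrier or junction assay. Record today's CD144 value as a probable harvest artifact, and use the CD31 result and immunofluorescence as your evidence for this batch.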